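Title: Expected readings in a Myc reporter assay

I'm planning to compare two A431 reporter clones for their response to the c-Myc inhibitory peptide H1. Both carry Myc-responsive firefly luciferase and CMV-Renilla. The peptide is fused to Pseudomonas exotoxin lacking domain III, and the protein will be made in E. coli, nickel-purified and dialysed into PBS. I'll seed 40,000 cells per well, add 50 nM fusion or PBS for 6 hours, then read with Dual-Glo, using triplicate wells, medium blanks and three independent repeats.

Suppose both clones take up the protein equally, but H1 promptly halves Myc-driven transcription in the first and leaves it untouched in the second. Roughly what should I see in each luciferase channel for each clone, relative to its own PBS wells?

Let's start with what else goes into the well alongside H1. Exotoxin A shuts down translation, so we might worry that the carrier lowers both luciferases and imitates Myc inhibition. But that activity, the ADP-ribosylation of elongation factor 2, resides in domain III, which we've removed. The remaining domains bind and translocate, and at 50 nM for six hours they are unlikely to cause the tens of percent loss needed to confuse us.

Next we have the leftovers from purification. Dialysis should reduce imidazole and free nickel to negligible levels, and the PBS addition is matched in the controls. Endotoxin can survive both steps and could stimulate the CMV promoter through NF-κB, but A431 cells respond weakly to it compared with monocytes, so we wouldn't expect much movement in Renilla.

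The effect that does matter for our numbers is that Dual-Glo measures accumulated enzyme, including what was made before treatment. If we take a rough half-life of three to four hours for ordinary firefly luciferase, halving its synthesis immediately would leave 0.5 plus half of the surviving original fraction, or about 0.63 to 0.68 at six hours. Existing messenger RNA must also decay, and any Myc-independent promoter activity remains, so we should expect a somewhat higher reading. A destabilised luciferase would get closer to 0.5. Six hours is too short for altered proliferation to change cell numbers much.

So, after subtracting blanks, we expect the first clone's firefly signal to be roughly 0.7 of its PBS wells, plausibly 0.6 to 0.8, with Renilla near 1.0. In the second clone, both channels should stay near 1.0. The normalised firefly-to-Renilla ratios should therefore be about 0.7 and 1.0, showing a selective drop in the responsive clone.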